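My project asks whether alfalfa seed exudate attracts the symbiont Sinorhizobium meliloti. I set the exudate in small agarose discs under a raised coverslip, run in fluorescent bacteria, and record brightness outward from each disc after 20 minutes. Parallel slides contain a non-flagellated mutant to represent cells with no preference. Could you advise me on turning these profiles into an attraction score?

Base the score on swimming wild type around buffer-only discs. Your mutant may leave a bare zone before reaching its bulk density, probably because loading leaves undisturbed liquid beside the gel that only swimmers enter quickly. Against that baseline, even indifferent swimmers look attracted.

Subtract background, measure from the gel boundary, and normalize each 20-minute profile to its distant plateau. Then divide exudate by buffer. Add a swimming, non-responding mutant with exudate if available.

This expectation comes from E. coli in one chamber design, so look for an immediate gap with your non-flagellated cells around plain agarose.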